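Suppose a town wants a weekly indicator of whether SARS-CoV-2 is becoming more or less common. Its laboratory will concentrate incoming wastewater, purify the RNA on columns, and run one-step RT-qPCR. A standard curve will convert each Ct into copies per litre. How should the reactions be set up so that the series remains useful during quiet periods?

Try T4 gene 32 protein at 25 ng/µL, and use one mix for standards and samples. The reasoning begins with how Ct arises.

With near-perfect doubling, N starting copies reach threshold at Ct = a − log₂N, where a depends on the reaction conditions. If scarce RNA is poorly converted and amplified, it reads late or goes undetected.

For norovirus in at least one column-purified water concentrate, the protein reduces Ct by several cycles, whereas the conventional choice, BSA alone, reduces it by about one at most. Wastewater SARS-CoV-2 is another system, and outcomes differ between laboratories, so the shift must be measured here.

Spike equal target RNA into a troublesome extract and clean water. Run triplicates together in the current mix, with and without the protein, alongside unspiked and no-template controls.

If the protein advances even clean RNA by d cycles, adding it only to samples inflates estimates about 2^d-fold. Standards must therefore receive it too.

The town should use it throughout the series if the spiked extract regains detection or shifts earlier beyond replicate scatter, and otherwise keep its existing mix.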